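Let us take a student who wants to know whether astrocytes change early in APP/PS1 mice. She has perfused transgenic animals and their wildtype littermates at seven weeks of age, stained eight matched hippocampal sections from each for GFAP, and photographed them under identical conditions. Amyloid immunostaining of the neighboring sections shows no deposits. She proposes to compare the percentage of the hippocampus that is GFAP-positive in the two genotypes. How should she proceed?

She should proceed just as she proposes. In older animals from this line, I would hesitate. Once plaques accumulate, astrocytes around them form GFAP-rich clusters, while astrocytes elsewhere may lose GFAP. The overall percentage can then sink below wildtype despite obvious focal gliosis. Labs differ on whether this happens, so with plaque-bearing tissue you should check for yourselves, by filtering the mask for large objects and reporting clustered and total coverage in each subregion.

But look at her neighboring sections. They contain no deposits, so there are no plaques for astrocytes to gather around. A size filter would mostly pick out ordinary cells that happen to touch.

She therefore outlines the hippocampus and applies one fixed threshold to all her calibrated images. For each mouse, she adds up the positive area across sections, divides by the summed outlined area, and multiplies by 100. She lays the masks over the photographs to confirm that they follow the staining. Then she compares genotypes, with one value per animal and litter taken into account.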